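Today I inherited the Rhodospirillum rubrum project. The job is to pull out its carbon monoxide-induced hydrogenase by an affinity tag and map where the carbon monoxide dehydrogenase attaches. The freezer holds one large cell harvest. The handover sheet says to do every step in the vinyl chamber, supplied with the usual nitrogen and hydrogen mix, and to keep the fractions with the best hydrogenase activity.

If I simply follow the sheet, I could end up mapping a complex whose partner has already washed away. Activity tells me that the hydrogenase survived, which says little about what remains attached to it.

The chamber gas bothers me because hydrogen is a substrate. E. coli formate hydrogenlyase purified under hydrogen is highly active but loses almost all its FdhF subunit. In air it keeps some, despite damage to the [NiFe] site. Reduction may loosen the contact, though that is unproven, and I cannot assume my enzyme behaves alike.

So I will thaw a small portion and split it, purifying half in the chamber and half in air with identical lysis and buffers. I will gel-filter both, look for co-eluting dehydrogenase, and confirm the band by mass spectrometry. My deciding number will be its intensity divided by that of the tagged subunit.

If air wins, I will stay in air through the mapping, label the contacts accordingly, and distrust details near the metal sites. Activity measurements will get their own anaerobic sample.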